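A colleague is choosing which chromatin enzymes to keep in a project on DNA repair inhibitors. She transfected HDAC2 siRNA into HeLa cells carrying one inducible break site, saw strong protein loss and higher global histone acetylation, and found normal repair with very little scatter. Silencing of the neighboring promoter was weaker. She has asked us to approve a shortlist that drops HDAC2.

The usual practice is to validate a knockdown in lysate and discard the target if nothing happens, but lysate cannot show whether the enzyme left the break. A small remainder may still collect there. Low scatter would then reflect a reproducibly incomplete test. Weaker silencing does not rescue the argument, because silencing and repair may need different amounts of HDAC2.

List HDAC2 as unresolved until she has followed it at the site. She should collect chromatin before cutting, when induction ends, and at early, middle, and late stages of repair, with identically transfected non-targeting controls and comparable cutting. ChIP should cover HDAC2, H3K56ac, total H3, and IgG, next to the break and far from it.

For each time with clear control enrichment, she should divide knockdown by control HDAC2, both as IgG-subtracted percent input. No universal passing ratio is established, so she must read it alongside H3K56ac per H3. Arriving enzyme and declining acetylation call for a knockout or inhibitor, checked locally again. Drop HDAC2 only if repair survives demonstrated suppression at the site.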